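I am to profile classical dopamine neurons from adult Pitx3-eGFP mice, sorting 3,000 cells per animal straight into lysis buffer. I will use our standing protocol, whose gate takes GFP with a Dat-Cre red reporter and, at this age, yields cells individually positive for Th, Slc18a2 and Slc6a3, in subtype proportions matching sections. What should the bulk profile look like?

RNA decay in the collection tube is the usual fear, but immediate lysis covers that.

I am letting fluorescence stand for identity, which inflates a target whenever something else passes the same test. Supposedly genus-specific diatom primers do this in Arctic water, where they amplify another genus too. With GFP alone, my intruders would be neurons low in the transporter Dat, about half non-dopaminergic, which can grow from a tenth of labelled cells in tissue to most of a sort.

But they have to pass the gate. Ours already demands a second identifier, and its output is verified cell by cell and against tissue. I will run it unchanged, expecting strong Th, Slc18a2 and Slc6a3 signals, and describe the result as Dat-high dopamine neurons.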